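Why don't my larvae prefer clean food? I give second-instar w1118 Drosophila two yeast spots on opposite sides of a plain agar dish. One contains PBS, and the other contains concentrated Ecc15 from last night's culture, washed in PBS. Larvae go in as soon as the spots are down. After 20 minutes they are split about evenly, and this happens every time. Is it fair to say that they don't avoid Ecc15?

A preference develops when larvae enter contaminated food, encounter something aversive and leave again. That takes both a bacterial cue and time, and your plain agar probably prevents the cue from appearing. Stationary-phase Ecc15 seems to require nutrients from the plate, even when mixed with yeast. The mechanism is inferred, but you can check the effect by running one mixture on both surfaces.

Switch to LB or apple-juice agar, and leave the spots on it for 30 minutes at room temperature before adding animals. For the contaminated food, work 100 µL of OD600 200 suspension into 0.5 g of yeast, then dispense 100 µL. Use at least 40 rinsed larvae and keep the dishes dark.

Count each spot repeatedly for 2.5 hours. Even on suitable plates, preference can be missing at 20 minutes and obvious at 120. Simply waiting longer on plain agar is unlikely to help.

Nutrient agar should not tempt larvae off clean yeast. Verify that, along with their staying on matched doses of heat-killed Ecc15 and harmless E. coli, and do three independent runs with three dishes per condition.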